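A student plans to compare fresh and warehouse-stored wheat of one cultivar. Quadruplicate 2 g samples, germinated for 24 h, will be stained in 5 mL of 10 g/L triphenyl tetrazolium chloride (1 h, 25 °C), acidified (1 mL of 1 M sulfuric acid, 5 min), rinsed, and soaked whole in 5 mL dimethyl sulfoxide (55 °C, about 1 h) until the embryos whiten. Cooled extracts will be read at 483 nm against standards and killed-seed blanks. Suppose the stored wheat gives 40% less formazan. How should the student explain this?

The stored wheat has about 40% less tetrazolium-reducing activity under these conditions, which indicates lower viability or vigour, consistent with ageing in storage. This assumes that the difference is well beyond the scatter among the four replicates.

Dehydrogenases in living embryo cells supply the electrons that turn colourless tetrazolium into red formazan. During storage, especially in warm or humid conditions, oxidative damage accumulates in membranes, enzymes and mitochondria. Some embryos die, and others resume respiration more slowly after taking up water. Both changes reduce the formazan produced after 24 hours of germination.

Might the warm extraction have destroyed some of the formazan? Triphenyl formazan is stable enough that an hour at 55 °C in dimethyl sulfoxide is mild treatment, and the acid has been rinsed away beforehand. Both lots are also extracted alike, so any small fractional loss would leave their ratio essentially unchanged. Heating could explain the gap only by destroying far more formazan in the stored samples, and there is no reason to expect that. Whitening of the embryos indicates that both lots were thoroughly extracted, while the killed-seed blanks account for background colour.

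The student should report a 40% fall in the metabolic viability index of the stored lot. This does not mean that exactly 40% of its seeds are dead, because a pooled extract reflects both the number of living embryos and how active each one is.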